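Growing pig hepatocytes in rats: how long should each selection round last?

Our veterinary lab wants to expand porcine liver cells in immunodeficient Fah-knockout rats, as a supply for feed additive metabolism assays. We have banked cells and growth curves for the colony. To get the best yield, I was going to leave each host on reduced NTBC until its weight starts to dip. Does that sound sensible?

Fix the length of each round before transplanting anything. Whatever the donor species, a rat's weight can hold while its liver fails. Start with a week on 0.2 mg/L NTBC followed by four days on 5 mg/L, repeated from seven days before infusion. Just two extra injury days per round can kill roughly half the hosts. Falling weight or illness can only shorten a round. This timing has modest support, from human grafts, so confirm that untransplanted colony mates tolerate repeated rounds, assessing survival, enzymes and fibrosis, and check porcine engraftment separately.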